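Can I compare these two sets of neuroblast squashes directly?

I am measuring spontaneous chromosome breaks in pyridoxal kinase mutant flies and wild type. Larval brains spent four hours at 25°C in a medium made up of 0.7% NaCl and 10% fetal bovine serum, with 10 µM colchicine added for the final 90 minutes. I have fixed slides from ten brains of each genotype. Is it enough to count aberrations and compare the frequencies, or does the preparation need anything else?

Best answer: A quick verdict based on the genotype alone would wrongly declare your two sets unequally arrested and send you back to the dissecting microscope.

That worry belongs to pyridoxal kinase mutant brains incubated with 1% glucose. Under those conditions, a large minority of dividing cells hold on to their spindles in colchicine, and keeping 1.7 mM tyrosine in the medium cuts that fraction by about half. Your medium was just saline and serum. Without added sugar, the mutant loses its spindles as wild type does, so tyrosine is unnecessary and your slides can be compared as they are.

Score them in the ordinary way, aiming for 800 metaphases per genotype across your ten brains. For each brain, calculate 100 × aberrations / metaphases, then compare the genotypes using brains as the replicates. Expect several aberrations per 100 cells in the mutant and fewer than one in wild type. You can read a clear excess as spontaneous breakage in the mutant.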